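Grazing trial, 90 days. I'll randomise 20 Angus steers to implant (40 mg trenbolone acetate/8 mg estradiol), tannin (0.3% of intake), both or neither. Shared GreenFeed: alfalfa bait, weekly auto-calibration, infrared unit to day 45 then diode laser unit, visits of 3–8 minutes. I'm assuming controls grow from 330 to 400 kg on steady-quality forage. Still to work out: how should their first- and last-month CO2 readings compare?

CO2 output follows heat production and feed intake. With steady forage quality and gain, both should scale roughly with body weight to the power 0.75.

Controls gain 70 kg in 90 days, or about 0.78 kg/day. Monthly averages correspond to about day 15 and day 75, when the steers should weigh 342 and 388 kg. That is a weight ratio of 1.14 and a metabolic weight ratio of about 1.10. Using the start and end weights would give 15–16%, which overstates the difference between monthly means.

The unit changes at day 45, so any offset between instruments will be folded into this comparison. To erase the rise, the second unit would have to read about 9% low. Both are calibrated weekly against known gases, so the sensing method itself should produce much less disagreement than that. Gas calibration doesn't check airflow, which also enters the flux calculation, but properly working units should agree within a few percent. The usual weighed CO2 release on each unit will confirm this. An offset of that size would blur the size of the increase without changing its direction, and all four treatment groups share the swap.

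Visits of 3–8 minutes are long enough for usable spot measurements, and the alfalfa bait is common to both periods. Individual visits will be noisy, so I'll average each steer's visits over the month, balancing for time of day, and compare each animal with itself. With only five controls, the estimate will be approximate.

Last-month CO2 readings should be roughly 10% higher than first-month readings, for example a rise from roughly 6.5 to a little over 7 kg per head per day, because the steers are larger and eating more.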